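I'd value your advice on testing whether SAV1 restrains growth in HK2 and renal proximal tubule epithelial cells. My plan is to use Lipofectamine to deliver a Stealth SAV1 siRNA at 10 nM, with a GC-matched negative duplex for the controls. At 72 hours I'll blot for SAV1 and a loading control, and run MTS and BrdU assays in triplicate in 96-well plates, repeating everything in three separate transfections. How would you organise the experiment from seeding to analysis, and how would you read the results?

I first ask what the assays measure. MTS reports reducing activity, which could rise with cell size or metabolism, while BrdU reports DNA synthesis, so agreement makes a purely metabolic explanation unlikely. Crowding could flatten both, but light seeding avoids that.

Could the siRNA silence something else? The GC-matched control cannot exclude it, but 10 nM is modest, Stealth chemistry limits sense-strand activity, and off-target effects more often impair growth than stimulate it. If SAV1 did nothing, I'd expect unchanged or slightly lower readings.

I'd seed roughly 2,000–3,000 cells per well, adjusted to remain subconfluent at harvest, with separate MTS and BrdU plates and larger wells at matching density for blotting. I'd transfect the next day, including reagent-only and cell-free wells. At 72 hours I'd harvest lysates, develop MTS for one to two hours and finish a two-to-four-hour BrdU pulse. After subtracting blanks, I'd compare against the negative duplex within each transfection and cell type, giving three independent values.

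Clear knockdown with increases in both assays would support SAV1 restraining proliferation, and a second siRNA or rescue would secure the attribution. MTS rising alone could reflect metabolism or survival. No change despite good knockdown would mean no detectable restraint under these conditions.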